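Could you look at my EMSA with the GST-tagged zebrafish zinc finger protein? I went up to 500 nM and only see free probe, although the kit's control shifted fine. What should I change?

I can't see a gel image here, but my first suspect is zinc-depleted protein. The kit control only validates the gel and detection.

- Omit EDTA, add 20 µM zinc chloride and 1 mM DTT to the reaction, and run in Tris-borate. If necessary, express again with 100 µM zinc in the medium.
- The kit's poly(dI-dC) may be outcompeting your probe, so try 0 and 50 ng per reaction.
- Binding may be weak, so titrate to 5 µM, after confirming by SDS-PAGE that the fusion is full length.

Test zinc and competitor on one gel at 2 µM protein, with GST alone as a control. If nothing shifts, cleave the tag and try a longer probe or an orthologue's known site.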